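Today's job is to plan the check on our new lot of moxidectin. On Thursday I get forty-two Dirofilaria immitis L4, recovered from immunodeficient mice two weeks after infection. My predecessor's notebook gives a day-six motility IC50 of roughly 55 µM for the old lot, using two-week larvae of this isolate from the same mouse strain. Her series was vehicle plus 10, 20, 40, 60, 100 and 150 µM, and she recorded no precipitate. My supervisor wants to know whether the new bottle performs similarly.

With so few larvae, I need to be sure that the old IC50 is a fair guide. It would be a poor one if it came from cultured L4. Those keep moving despite stunted development, and can be paralysed at around a hundredth of the moxidectin concentration that host-reared larvae need. In that case I would stretch the series to several hundred times the reference, solubility permitting.

Her larvae came out of mice, however, at the same age as mine. The reference already reflects host rearing, so there is no further shift to allow for. I will keep her series.

That gives six larvae per condition. I will check that the new lot stays dissolved in complete medium, match the vehicle to the highest solvent level and record concentrations as nominal. The day-six fit is percentage immotile = bottom + (top − bottom) × C/(IC50 + C), with C as concentration. If responses cross 50% near her value, I will report the lots as broadly consistent, noting that these numbers can reveal only a large difference.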